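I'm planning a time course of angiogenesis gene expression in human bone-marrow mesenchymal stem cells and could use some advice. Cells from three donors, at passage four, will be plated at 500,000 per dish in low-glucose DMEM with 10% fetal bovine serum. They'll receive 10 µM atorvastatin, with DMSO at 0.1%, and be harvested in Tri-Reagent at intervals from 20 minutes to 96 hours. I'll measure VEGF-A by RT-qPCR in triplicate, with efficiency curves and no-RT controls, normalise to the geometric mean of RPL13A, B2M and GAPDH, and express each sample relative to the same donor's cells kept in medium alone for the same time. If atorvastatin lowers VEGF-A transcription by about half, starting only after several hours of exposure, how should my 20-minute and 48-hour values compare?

Your 20-minute value should be about 1.0 and your 48-hour value about 0.5, relative to their time-matched controls. That corresponds to a ΔΔCt near zero early on and about one cycle at 48 hours.

At 20 minutes, transcription has not yet changed, so neither has the mRNA pool. Once transcription halves, the transcript approaches its new level at a rate set by its decay. VEGF-A mRNA is short-lived, with a half-life of roughly one to a few hours, so by 48 hours it will long since have settled at about half the control level, provided the suppression persists. Changes due to confluence, medium depletion or time in serum are largely accounted for by your same-donor, same-time controls.

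The one mismatch is that those controls lack DMSO. For that to alter the prediction, the solvent would have to shift VEGF-A against three reference genes by something approaching twofold. At 0.1%, that is unlikely, and any effect should be small beside the one you propose. Adding the same DMSO to the controls is an easy way to make the attribution formal, but I would expect essentially the same numbers.

A one-cycle shift is comfortably measurable with tight triplicates. Average the technical replicates, treat the three donors as your biological replicates, and compare on the log scale. Each donor should show a flat start followed by a fall to roughly half.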